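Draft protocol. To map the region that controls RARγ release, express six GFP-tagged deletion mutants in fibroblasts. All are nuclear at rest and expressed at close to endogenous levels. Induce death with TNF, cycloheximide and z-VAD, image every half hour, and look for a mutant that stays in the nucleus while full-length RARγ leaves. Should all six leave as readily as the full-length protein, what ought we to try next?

Comments. Overexpression would be most people's first suspect, but your constructs are near native levels. I would look instead at the premise that a protein which moves during death must carry something that selects it for movement. Dying cells can also release nuclear proteins without that selectivity, and the images look much the same. In that case there may be no special region to find.

Six uninformative mutants could then send you into finer mapping, or persuade you that RARγ has redundant export signals, when the treatment never singled it out. Your cocktail is known to release the paralog RARα as well. Why it does so is unknown, so I can't predict each mutant's behaviour. TNF plus Smac mimetic, by contrast, releases RARγ and spares RARα, although this needs confirming in your fibroblasts. Before any more cloning:

1. Image full-length RARγ and identically tagged RARα, untreated and under each cocktail. Match the timing, and include frames within two hours and before rupture.
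2. Measure the cytoplasmic proportion of each background-corrected signal, and compare changes with the scatter among untreated replicates.
3. Verify the pattern by fractionating the endogenous receptors.
4. Wherever both move, record the release as not specific to RARγ.
5. Retest the six mutants under a treatment that moves only RARγ, keeping RARα in each run.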